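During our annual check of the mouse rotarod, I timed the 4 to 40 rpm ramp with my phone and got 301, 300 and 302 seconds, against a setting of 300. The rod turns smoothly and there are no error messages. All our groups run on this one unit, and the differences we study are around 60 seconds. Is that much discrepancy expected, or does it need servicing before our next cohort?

That much discrepancy is expected, and the rotarod doesn't need servicing. Your readings average 301 seconds, about 0.3% above the setting, and a second or two is easily explained by starting a phone by hand and judging when the display reaches 40 rpm.

Even if the extra second were real, it wouldn't matter. The rod gains 0.12 rpm per second, so the speed would be off by only about 0.1 rpm at the top of the ramp. That is tiny beside both normal trial-to-trial variation and your 60 second effects, and all your groups experience the same ramp.

Record the three readings and the date as a pass, and go ahead with the cohort. Time it the same way next year so you have a direct comparison.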